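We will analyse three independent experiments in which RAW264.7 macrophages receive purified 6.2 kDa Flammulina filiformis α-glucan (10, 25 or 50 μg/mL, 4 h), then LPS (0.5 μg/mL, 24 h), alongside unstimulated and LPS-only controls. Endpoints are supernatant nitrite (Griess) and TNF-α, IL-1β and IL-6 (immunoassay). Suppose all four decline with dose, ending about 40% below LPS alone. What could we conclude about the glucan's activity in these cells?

Consider what the macrophage goes through. It spends four hours with a small, soluble glucose polymer, then a day responding to a strong LPS stimulus. If the glucan killed cells along the way, all four readouts could fall together, but it would have to remove something like 40% of the producing cells. Your top dose is only about 8 μM, which is osmotically trivial, and purified α-glucans are generally well tolerated at such concentrations. Killing on that scale is unlikely, and a viable cell count in parallel wells would document the point easily.

The cell might also read the pretreatment as a first stimulus, through trace endotoxin for example, and become tolerant to the later LPS. However, four hours is short for full tolerance, and a stimulus strong enough to induce it would itself start cytokine production and iNOS induction. Unless you wash, those products stay in the well. Even with a wash, the head start should tend to preserve nitrite. A similar decline in all four therefore fits poorly with tolerance, although glucan-only wells would be useful when you pursue the mechanism.

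Finally, RAW264.7 cells lack the inflammasome adaptor ASC, and your cells receive no second signal. They will make pro-IL-1β but release little mature cytokine, so that signal will probably be small and may largely be precursor. This limits the meaning of one endpoint without affecting the other three.

You could reasonably conclude that glucan pretreatment dose-dependently dampens the LPS-induced inflammatory response of RAW264.7 cells, lowering nitrite and cytokine output by about 40% at 50 μg/mL. That is moderate anti-inflammatory activity in vitro. Describe the IL-1β result as immunoreactive IL-1β rather than inflammasome inhibition, and leave the receptor, the pathway and any ability to reverse established inflammation for further experiments.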